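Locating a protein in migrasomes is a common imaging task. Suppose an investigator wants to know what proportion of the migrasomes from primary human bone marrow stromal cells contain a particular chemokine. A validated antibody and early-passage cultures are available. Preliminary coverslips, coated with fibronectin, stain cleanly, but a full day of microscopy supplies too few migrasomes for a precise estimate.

The precision of a proportion depends on how many objects are scored, so the first task is to raise the supply of migrasomes. Adding more fibronectin is unlikely to help much. Its appeal rests on the idea that migrasomes require locomotion, whereas a stromal cell can also produce them on the spot by drawing back its margins. Poly-L-lysine generally provides more per cell, probably because fibres adhere to it more strongly.

Treat the glass with 5 µg of poly-L-lysine per cm², which for 4 cm² means 0.5 mL at 40 µg/mL. Grow well-separated cells for a day, fix with paraformaldehyde, and label the chemokine together with TSPAN4. Search all around each cell, then divide the chemokine-positive migrasomes by the total examined.

The yield advantage has not been widely tested, so confirm it against fibronectin using median counts from three independent cultures. Remember also that the resulting proportion describes cells on an artificial surface. A claim about physiological matrix calls for fibronectin or laminin-411.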